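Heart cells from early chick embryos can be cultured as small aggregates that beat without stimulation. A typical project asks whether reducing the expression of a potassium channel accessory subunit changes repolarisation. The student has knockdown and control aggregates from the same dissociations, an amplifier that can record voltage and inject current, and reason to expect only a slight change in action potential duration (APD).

An action potential depends partly on the voltage from which it starts. In an automatic preparation, that voltage drifts between beats, and two groups may separate only towards the end of diastole. Driving both at one rate seems the fairest comparison, but it interrupts the drift and can erase an APD difference. Spontaneous and driven APD90 should thus both be named as outcomes beforehand, with adjustment for two tests.

Begin with 1–2 minutes of undisturbed, regular beating, injecting no holding current. Next apply 3 ms pulses at 1.2–1.3 times threshold and 1 Hz, allowing about a minute for APD to settle. Aggregates that outrun the stimulus require the slowest rate that controls both groups. Explore rates down to 0.2 Hz if the intrinsic rhythm allows, and finish with 2, 3 and 4 Hz. State the proportion following each rate. Fast trains select for short action potentials, so conclusions should rest on the slow ones.

For each condition, average ten or more successive stable beats. Measure APD20, APD50, APD90, cycle length, amplitude and peak upstroke velocity. Read diastolic voltage twice, at its most negative point and at take-off, just before the upstroke or stimulus.

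A difference found only in spontaneous beats requires a rate check. Slow beating usually lengthens APD, so rate is a poor explanation if the longer-APD group is equally fast or faster. If it is slower, compare aggregates with overlapping cycle lengths. Correction formulas can overcorrect and must be tested against the driven data.

A diastolic mechanism is suggested by a less negative take-off, slower upstroke and longer APD20, with take-off equalised by pacing. Deactivation kinetics of the hERG-type current and monolayer field potentials, near 0.8 Hz if attainable, provide further checks.

This reasoning rests on limited evidence from human stem-cell cardiomyocytes, so compare both modes to learn whether it holds in chick cells. It may not extend to quiescent cells or those held at a fixed diastolic voltage.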